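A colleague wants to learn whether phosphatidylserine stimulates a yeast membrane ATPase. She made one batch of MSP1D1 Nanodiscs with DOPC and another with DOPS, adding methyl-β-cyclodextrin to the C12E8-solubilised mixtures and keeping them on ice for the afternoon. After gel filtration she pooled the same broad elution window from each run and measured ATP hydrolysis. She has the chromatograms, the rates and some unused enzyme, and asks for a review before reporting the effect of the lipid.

Most people would begin by dividing the DOPS rate by the DOPC rate. That ratio describes a lipid effect only if both pools contain comparable, properly formed discs, and this preparation leaves that in doubt. When cyclodextrin takes up the detergent, either lipid assembles poorly on ice despite remaining fluid. Her pools may therefore contain different mixtures of good discs and larger, irregular particles. An afternoon of waiting gives no assurance that they have recovered.

I recommend remaking both batches, with the change of temperature as the priority.

First, she should calculate the full C12E8 content, counting the lipid stocks and any enrichment during protein concentration. Each 0.1% is 1.86 mM. She should omit glycerol and supply around eight MSP1D1 per enzyme, or up to sixteen if detergent reaches 0.5–1%. Pilot reactions of 100 µl, starting with no added lipid and incubated warm for 10 minutes, will show how much lipid is needed. Lipid carried by the enzyme will also end up in the discs.

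Next, both millilitre batches should stand in a 30 °C bath for 5 minutes. Each then receives cyclodextrin at a 1:1 molar ratio to detergent, in one promptly mixed addition, and stays in the bath for 15 minutes. Cooling begins after that, with a 20-minute spin at 100,000 × g and 4 °C, followed by a cold column in detergent-free buffer.

She should look for similarly sharp absorbance peaks at 280 nm and pool fractions where ATPase and scaffold coelute ahead of empty discs. Rates should be expressed per ATPase, because scaffold contributes to total protein.

Finally, she should resolubilise some of each pool with detergent and substrate and compare its turnover with the unused enzyme. Full recovery argues against heat damage and supports attributing a difference between intact discs to their lipids.

The case against cold assembly comes from empty discs, so I cannot say how distorted her present ratio is. Comparing old and new traces and rates will help her judge.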